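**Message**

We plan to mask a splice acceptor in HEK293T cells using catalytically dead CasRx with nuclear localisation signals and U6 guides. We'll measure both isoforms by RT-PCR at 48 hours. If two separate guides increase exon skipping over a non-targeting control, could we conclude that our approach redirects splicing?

**Reply**

Selective cutting of one isoform would be most people's objection, but your enzyme cannot cleave.

Any two-part blocker also raises the question of whether both parts reach the target, as molecules can stall on the way. In dark-incubated leaf cells, a protein can enter chloroplasts without reaching their membranes, probably because that step needs a light-powered gradient. With Cas13, U6 guides largely stay in the nucleus, so cytoplasmic jobs such as blocking translation benefit from U1 cassettes.

That problem requires a target across the nuclear envelope. Splicing is nuclear, and your protein is sent there too, so everything is already together. Yes, that result would support redirected splicing. Keep U6 with nuclear CasRx, and run it as planned.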